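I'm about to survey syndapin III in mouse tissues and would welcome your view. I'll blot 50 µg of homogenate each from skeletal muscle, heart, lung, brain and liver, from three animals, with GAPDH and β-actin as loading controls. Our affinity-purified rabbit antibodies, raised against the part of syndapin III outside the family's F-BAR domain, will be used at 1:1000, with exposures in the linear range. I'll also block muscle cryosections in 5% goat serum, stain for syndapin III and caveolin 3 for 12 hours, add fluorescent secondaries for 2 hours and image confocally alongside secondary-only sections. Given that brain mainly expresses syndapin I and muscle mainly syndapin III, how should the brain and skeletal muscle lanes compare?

Skeletal muscle should give a strong syndapin III band at roughly 50–60 kDa, and brain should give a faint band or none at the same exposure.

My first thought is whether all that syndapin I could light up the brain lane, since the two proteins are similar in size. Your antigen omits the conserved F-BAR domain, though, and includes the divergent linker. It may retain the related SH3 domain, but cross-reaction would have to be substantial to erase the tissue difference, and nothing here suggests that. Any small contribution would raise the brain signal and narrow the contrast, so it could not create the muscle enrichment.

As for comparing the lanes, skeletal muscle is rich in GAPDH and poor in β-actin, so those bands will differ from brain even with perfect loading. I'd compare the signals per 50 µg of protein and use the controls to check consistency among animals within each tissue. On that basis, I'd expect muscle to be well above brain in all three mice.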